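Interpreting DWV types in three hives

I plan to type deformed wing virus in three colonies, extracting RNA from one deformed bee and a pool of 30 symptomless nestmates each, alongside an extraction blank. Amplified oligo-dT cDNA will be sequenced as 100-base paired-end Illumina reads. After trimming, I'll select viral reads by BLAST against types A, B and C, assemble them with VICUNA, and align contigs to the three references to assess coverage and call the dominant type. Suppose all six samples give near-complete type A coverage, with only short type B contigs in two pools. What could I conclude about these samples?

Contig coverage reflects which sequences had enough reads to assemble, rather than their proportions. Could a consensus assembler therefore make a type B infection look like type A? The two differ at roughly 16% of positions, or about sixteen bases per read, so they are readily distinguished, and your BLAST step admits both. Merging could hide a minority variant, but the consensus should follow the majority. If B dominated, you would expect long B contigs, while a dominant recombinant would give substantial B blocks, usually with matching gaps in A.

Oligo-dT priming and amplification favour the 3′ end, but do so for all three types, and would not selectively erase B. Contamination could supply A reads, although it is an unlikely explanation if your blank is essentially clean, especially in heavily infected deformed bees.

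You could reasonably conclude that type A dominates all six samples. The short contigs suggest a little B or B-derived recombinant sequence in two pools, provided they match B better than A. Mapping reads competitively to the three references would quantify that. Missing contigs do not exclude traces of B or C, and each pool reflects its most heavily infected bees.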